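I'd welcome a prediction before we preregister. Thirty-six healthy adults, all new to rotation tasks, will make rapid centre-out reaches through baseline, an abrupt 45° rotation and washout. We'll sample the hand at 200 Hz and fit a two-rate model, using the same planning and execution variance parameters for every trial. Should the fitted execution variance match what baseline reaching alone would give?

Many would ask about carry-over from earlier experiments, but your volunteers are new to this. My concern is that one description must cover unlike stretches of data, so their differences can surface only in the wrong parameters. Something similar probably happens when brain scans are squeezed into too few networks, and merged signals reappear as false connections.

Your fit merges quiet baseline with variable early learning. I'd expect its execution variance to be too high, probably above the baseline value, and its planning variance too low. You might wrongly infer that rotation makes the arm less precise.

The extra scatter appears to come from planning noise that scales with the fast state. Preregister a fast planning variance of s² + κ²(fast state)², with constant noise and error-dependent execution noise as competitors. Report AIC, but lean on the lag-one autocovariance of residuals from the noise-free trajectory, computed in 21-trial windows for both data and simulations. An increase after rotation onset supports state scaling, while a decrease supports error-dependent execution noise.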